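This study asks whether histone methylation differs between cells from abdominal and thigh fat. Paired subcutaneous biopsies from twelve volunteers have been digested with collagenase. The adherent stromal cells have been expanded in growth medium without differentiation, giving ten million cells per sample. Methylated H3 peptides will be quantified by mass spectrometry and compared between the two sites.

Histones will be prepared from isolated nuclei as usual. Bypassing that step pays off in mature adipocytes, which are packed with oil, contain little cytoplasm and give poor nuclear yields. Our cells are undifferentiated, so their nuclei should pellet readily, and their cytoplasm is worth removing.

We will lyse cells in cold hypotonic buffer with inhibitors, collect the nuclei, extract them in 0.2 M sulfuric acid and precipitate with trichloroacetic acid. Each methylated form will be expressed as a fraction of its peptide's total signal and compared within volunteers, with correction for multiple testing.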